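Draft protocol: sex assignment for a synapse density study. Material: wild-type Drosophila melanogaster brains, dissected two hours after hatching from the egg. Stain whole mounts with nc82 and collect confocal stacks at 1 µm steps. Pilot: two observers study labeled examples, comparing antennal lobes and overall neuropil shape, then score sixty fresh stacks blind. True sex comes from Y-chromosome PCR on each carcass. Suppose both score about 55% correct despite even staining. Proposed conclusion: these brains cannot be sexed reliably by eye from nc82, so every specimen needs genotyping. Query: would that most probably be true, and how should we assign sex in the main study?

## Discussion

The developmental stage largely settles this. Two hours after hatching from the egg, the animal is a first instar larva. The familiar sex differences visible with nc82, such as the enlarged male antennal lobe glomeruli, belong to the adult brain and develop during metamorphosis. The larval antennal lobe is a much smaller, simpler structure, and there is no good reason to expect its outline, or the overall neuropil shape, to reveal sex.

Could the pilot nevertheless be missing a usable difference? Even staining makes a technical failure unlikely. Finer optical steps might help with counting synapses, but would hardly uncover a gross shape difference. Labeled training examples and blind scoring give the observers a fair test. A score of 55% is 33 of 60, with a 95% interval of roughly 42% to 68%. That is compatible with guessing, and even the upper end is far too low for assigning individuals. It does not show that synapse density is the same in both sexes.

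The reference labels could also be wrong, since a tiny carcass yields little DNA and a failed Y reaction looks like a female. Such errors would have to be very common to make accurate observers appear this poor, so they are an unlikely explanation, although they would matter in the main study. Sorting by gonad size is convenient in older larvae but difficult this early, and wild-type animals offer no fluorescent sex chromosome marker.

The proposed conclusion is very probably true for these newly hatched larvae. Assign sex in the main study by Y-chromosome PCR on each carcass, individually matched to its brain. Include an autosomal control amplicon in each reaction, so that failed amplification is recorded as unknown and not as female.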